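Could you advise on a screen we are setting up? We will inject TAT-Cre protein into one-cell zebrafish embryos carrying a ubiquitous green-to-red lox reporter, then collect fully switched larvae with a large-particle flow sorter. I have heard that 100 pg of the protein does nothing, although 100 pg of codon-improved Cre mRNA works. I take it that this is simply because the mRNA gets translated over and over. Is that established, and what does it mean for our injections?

You heard correctly about the effect. An injection of 100 pg of TAT-Cre gives no detectable recombination, and 0.5 ng gives mostly mosaics. These doses deliver too little Cre, and raising the amount cures the problem. Your account of why mRNA goes further is plausible, since a transcript can yield many enzyme molecules while injected protein is a single supply. I would treat that as an inference, though, and would not calculate a dose from it.

Work from the dose response. Around 1 ng, about two thirds of reporter carriers end up healthy and fully switched, and early development is as good as in controls. That is a nominal amount, and the true requirement may be up to double, so aim for 1–2 ng.

1. Prepare the protein at 1 µg/µL and calibrate a 2 nL drop. This gives 2 ng, your first choice.
2. Check your own lot and line by dividing a clutch among 0.5, 1, 2 and 5 ng. Use 0.25, 0.5, 1 and 2.5 µg/µL at the same volume, and mock-inject some siblings.
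3. Inject into the cell. Despite the TAT tag, protein placed inside the chorion gives no detectable switching.
4. Count dead and malformed embryos on day 1.
5. On day 4, gate for red larvae that have lost their green. A gate on red alone would also collect mosaics, and some of those remain at a good dose.
6. Inspect a few sorted larvae under the microscope and test them by PCR for the unrecombined allele.

Going straight to 10 ng would switch every healthy larva, but you would lose about half the embryos to death or malformation, compared with the usual quarter or so. Since the sorter can reject mosaics for you, start at 2 ng and run the screen at whichever dose supplies the most healthy larvae with no green left.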